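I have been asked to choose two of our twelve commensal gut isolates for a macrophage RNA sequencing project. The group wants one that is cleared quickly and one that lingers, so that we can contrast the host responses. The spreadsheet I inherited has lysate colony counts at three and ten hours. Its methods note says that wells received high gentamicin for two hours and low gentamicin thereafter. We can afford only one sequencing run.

I could simply pick the extreme ratios, but what would I be selecting for? The macrophages were taking in gentamicin throughout those seven hours. Even a dose too weak to kill in medium might have reduced the bacteria inside. My quickly cleared isolate could just be the most drug-sensitive, and we would spend the budget explaining a difference that the macrophages never made.

I know of no valid correction, so I need fresh counts. First I will establish the lowest dose that kills all twelve in culture medium within two hours. After infection and that short treatment, I will wash three times, plate baseline lysates, and leave the other wells without antibiotics, omitting our usual penicillin and streptomycin too.

Gut isolates can grow fast, so I will plate supernatants at the start, middle, and end. Unless those counts per well are small beside the lysates, I will improve the washes or shorten the incubation.

I cannot predict the bias for these organisms, so I will include low-gentamicin wells for comparison. Only drug-free final-to-baseline ratios will determine my pair.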